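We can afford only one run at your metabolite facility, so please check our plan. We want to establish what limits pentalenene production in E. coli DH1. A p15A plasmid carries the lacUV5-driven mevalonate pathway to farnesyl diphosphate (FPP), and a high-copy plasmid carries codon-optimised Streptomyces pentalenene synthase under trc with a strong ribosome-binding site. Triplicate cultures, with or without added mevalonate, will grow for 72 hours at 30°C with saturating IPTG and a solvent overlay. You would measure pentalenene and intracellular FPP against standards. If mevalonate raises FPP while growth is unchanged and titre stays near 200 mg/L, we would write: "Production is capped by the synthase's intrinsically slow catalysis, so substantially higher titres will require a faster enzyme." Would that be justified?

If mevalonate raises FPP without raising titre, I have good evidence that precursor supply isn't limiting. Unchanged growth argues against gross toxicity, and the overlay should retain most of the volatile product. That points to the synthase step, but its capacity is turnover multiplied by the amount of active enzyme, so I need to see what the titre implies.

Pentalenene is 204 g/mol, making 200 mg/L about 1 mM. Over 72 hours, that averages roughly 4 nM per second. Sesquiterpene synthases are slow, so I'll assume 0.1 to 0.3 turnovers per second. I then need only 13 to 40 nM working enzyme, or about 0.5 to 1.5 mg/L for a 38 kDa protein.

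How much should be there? I can't get that from the plasmid description. The construct sounds strong, but full induction of trc need not be the most expression the cell can support. Even measuring the present amount would not tell me whether adding more would help. Since rate depends on both amount and turnover, the claim that only a faster enzyme will do has to survive a deliberate increase in amount, and neither planned arm provides one.

No calculation here predicts how much room remains. A small amount of experimental evidence suggests that codon-optimised synthases under high-copy trc can still be in short supply. Switching to T7 sometimes brings about a threefold gain in titre and sometimes very little, depending on the enzyme.

I wouldn't write the proposed sentence. I'd use the single run to compare trc and T7 versions of the synthase, each with and without mevalonate. Both would go into DH1(DE3), to provide T7 RNA polymerase, with the same upstream plasmid. I'd first verify by blot that the T7 strain holds more soluble synthase, because otherwise a flat titre would say nothing about catalysis. If that strain makes substantially more pentalenene, the supposed cap has been lifted with the very same enzyme.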